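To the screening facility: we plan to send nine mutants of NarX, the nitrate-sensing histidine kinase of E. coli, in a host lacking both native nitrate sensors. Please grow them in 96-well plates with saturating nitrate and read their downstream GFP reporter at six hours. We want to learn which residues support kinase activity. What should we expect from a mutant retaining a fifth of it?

Interference from the other nitrate sensor would be the common concern, but your host excludes it. We'd look instead at the use of an amplified output under maximal stimulation. Amplification lets a small input produce most of the response, which squeezes large differences together. The receptor US28 can signal strongly at levels too low to see on a blot, probably because the steps after it are nearly saturated.

Your residual kinase could act like that trace of receptor. We can't predict the value for NarX, but your mutant may be far brighter than a fifth, even indistinguishable from wild type, and its residue would be wrongly dismissed.

Reporters can hold steady through severe kinase losses, so please add a direct autophosphorylation assay. Ordering more plates or Westerns won't replace it. Send purified preparations of every bright mutant, wild type and a phosphoacceptor-to-alanine control. We'll incubate matched amounts with [γ-32P]ATP and compare initial rates in triplicate, which should reveal a fivefold loss even if GFP doesn't.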